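Gene knockdown is meant to reveal what an enzyme does. HepG2 liver cancer cells, however, make almost no RNA for the usually widespread enzyme NSD1, so an uneventful knockdown can be mistaken for redundancy.

Similarly, *E. coli* K-12 seems a clean host for attaching foreign sugars to proteins, but leftover surface-sugar genes can leave most protein unmodified, possibly by competing for precursors. Both stocks have unchecked properties that shape the result.

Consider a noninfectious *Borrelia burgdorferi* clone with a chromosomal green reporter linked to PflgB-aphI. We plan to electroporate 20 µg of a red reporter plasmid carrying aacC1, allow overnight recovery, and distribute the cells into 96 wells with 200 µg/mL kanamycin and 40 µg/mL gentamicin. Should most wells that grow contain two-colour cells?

This clone is likewise being trusted for something it wasn't chosen for, namely ordinary gentamicin sensitivity. As in K-12, the trouble is an extra activity. Untransformed cells can grow at this dose, so expect many wells that are only green, which could be blamed on a faulty red reporter.

The kanamycin cassette can raise the minimum inhibitory concentration (MIC) of gentamicin about fourfold, from 20 to 80 µg/mL. Its enzyme may modify gentamicin weakly, though this is untested. Keep kanamycin at 200 µg/mL and use at least 80 µg/mL gentamicin. Before electroporating, test twofold dilutions against the green clone and an aacC1 strain, and choose a dose at or above the clone's MIC but well below the resistant strain's.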